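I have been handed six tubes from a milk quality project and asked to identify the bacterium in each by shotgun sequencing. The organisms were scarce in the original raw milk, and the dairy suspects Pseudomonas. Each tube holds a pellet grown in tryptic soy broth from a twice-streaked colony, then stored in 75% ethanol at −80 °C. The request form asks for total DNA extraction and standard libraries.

Shotgun reads are drawn from whatever DNA is in the tube. When that is milk, the animal's DNA swamps rare bacteria, and I would begin with selective host lysis, even after ethanol storage. These pellets, though, grew in broth from purified colonies. They contain no cow cells, and the organism's scarcity in the original milk no longer matters. Depletion would only add handling and risk losing bacterial DNA. I will spin the cells down, remove the ethanol, extract total DNA alongside my usual blank, and prepare the libraries as requested.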